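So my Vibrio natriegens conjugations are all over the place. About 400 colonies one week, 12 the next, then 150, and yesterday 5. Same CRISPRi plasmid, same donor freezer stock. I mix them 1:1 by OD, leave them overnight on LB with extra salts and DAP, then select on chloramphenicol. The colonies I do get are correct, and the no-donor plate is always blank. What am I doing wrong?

Most likely your recipient is in a different state each time, and the overnight mating magnifies the difference. V. natriegens can double about twice as fast as E. coli, so half an hour changes its growth phase, and a 1:1 mix soon becomes mostly Vibrio. Start the donor first, with DAP, and inoculate the recipient only an hour or two before you need it, harvesting both at OD600 around 0.5. Wash the donor gently to remove chloramphenicol, use about three donors per recipient, and spot the concentrated mix on a well-dried plate at 30°C.

Next I'd suspect cold storage. V. natriegens survives poorly in the fridge, so cultures started from plates of different ages behave differently. Streak it fresh from the freezer each time, and keep washes at room temperature in salty medium.

The plates could also be varying. High salt favours Vibrio over the donor, so try ordinary LB with 10 g/L NaCl for the mating, with 0.3 mM DAP added after the agar cools. Moisture may matter too, since a spot that stays wet probably gives less cell contact. If your mating plates vary in age, compare a fresh one with one dried unsealed and inverted at 37°C for a day or two. Use one batch of selection plates, since small differences in chloramphenicol can affect recovery. Leaky dCas9 expression is less likely, but keep any inducer out throughout.

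To sort these out in one experiment, grow three independent recipient cultures and mate each at 1:1 and 3:1, for both four hours and overnight. Resuspend each whole spot in 1 mL and plate dilutions with and without chloramphenicol, omitting DAP, to get transconjugants per recipient. If that frequency is steady while colony counts swing, the variation is in how many cells you recover. If the cultures disagree, it's recipient condition, and if the short matings are tighter, it's overgrowth. Repeat the best condition on another day before adopting it.

Since your colonies are correct and the control is clean, even five is enough for building a strain, so keep using them. If you need library-scale numbers and it stays erratic, pool several matings or try electroporation.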